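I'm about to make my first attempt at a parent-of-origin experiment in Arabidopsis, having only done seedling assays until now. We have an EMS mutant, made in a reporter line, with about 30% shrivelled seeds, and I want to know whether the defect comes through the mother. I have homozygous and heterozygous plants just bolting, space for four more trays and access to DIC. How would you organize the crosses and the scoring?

I would do reciprocal crosses with both homozygotes and heterozygotes, using the unmutagenized reporter line as wild type so that the background matches.

1. Sow the reporter line now if none is bolting, along with more mutants. Use two trays now and two a fortnight later, and cut back your current plants to prolong flowering.
2. Cross homozygote by wild type and heterozygote by wild type, each in both directions. Add wild type by wild type and homozygote by homozygote as hand-pollinated controls. Aim for ten siliques per cross from at least three mothers, giving 300 or more seeds.
3. Skip the first few flowers. Emasculate the largest closed buds, remove the others, and pollinate two days later. Leave some unpollinated to check for selfing. Practise on spare plants first, because damaged pistils lose seeds too.
4. Open siliques on double-sided tape at 8 to 10 days after pollination. Count normal seeds, aborted seeds and tiny unfertilized ovules separately, blind and per silique. Let some mature to score shrivelling, bagging them before they shatter.
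5. For DIC, clear extra seeds at 2, 4 and 6 days in chloral hydrate, water and glycerol (8 g, 2 ml, 1 ml), for a few hours to overnight. Record embryo stage and endosperm development.

If defects appear with homozygous mothers but not heterozygous ones, and never through pollen, the cause is probably maternal tissue such as the seed coat. If heterozygous mothers also give defects with wild-type pollen, at up to 50% and about half the homozygous rate, suspect a female gametophytic effect or imprinting. Confirm that by genotyping progeny for reduced maternal transmission. Defects only when both parents carry the mutation indicate a zygotic recessive, which 30% from a selfed heterozygote could easily be.

EMS lines carry many other mutations, so keep the F1 from these crosses as your first backcross, then check that the phenotype cosegregates with your mutation.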